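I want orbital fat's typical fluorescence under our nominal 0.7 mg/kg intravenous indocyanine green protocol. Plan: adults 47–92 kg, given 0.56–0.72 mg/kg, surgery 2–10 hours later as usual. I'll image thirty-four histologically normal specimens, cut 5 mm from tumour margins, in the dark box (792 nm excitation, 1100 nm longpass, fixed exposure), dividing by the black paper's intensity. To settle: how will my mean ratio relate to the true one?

Let's start with dose, since some patients get less than the nominal amount and could retain less dye in their fat. We can put a ceiling on that effect. Suppose every bit of signal scales with dose: 0.56 mg/kg gives 20% less than 0.7, and 0.72 gives about 3% more. If our patients average around the middle of that range, the mean falls by roughly 9%, and by less if they cluster near 0.7.

Now we ask how much of the signal really scales that way. Indocyanine green binds plasma proteins and is cleared by the liver with an initial half-life of a few minutes. After 2–10 hours, normal fat should hold little, so our reading combines faint residual dye with instrument background and a little autofluorescence. Those last two don't depend on dose, which shrinks the effect further. Besides, if these doses and delays are what the protocol normally delivers, their spread belongs in the value we want.

Next, could fat near a tumour be unusually bright? Dye can leak into surrounding tissue, but we are 5 mm away, with normal histology, and excision removes the tumour as a source of scattered light. An occasional specimen might be brighter, but shifting the mean appreciably would take leakage across many of them, and nothing here suggests that.

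Finally, we look at the denominator. Black paper mostly reports camera offset and stray light, so the ratio depends on the instrument. With the same box, paper and exposure throughout, that defines our scale without biasing measurements on it.

So we should expect your mean ratio to be close to the true typical value for this protocol and imaging setup, within ordinary sampling error. Against an exact 0.7 mg/kg dose it might be a few percent low, which gives us no reason to change the plan.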